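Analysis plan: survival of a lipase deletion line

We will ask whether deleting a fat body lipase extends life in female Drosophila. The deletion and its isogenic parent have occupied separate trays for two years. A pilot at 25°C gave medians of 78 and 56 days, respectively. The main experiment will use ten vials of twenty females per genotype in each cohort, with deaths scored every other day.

A lifespan difference between stocks reflects their resident viruses as well as their genes. Nora virus is widespread and easily missed, and an infected control may inflate a mutant's relative lifespan by roughly 30–60%. That estimate rests on limited, correlational evidence, but our parent's median falls well below the attainable 70–90 days.

We will therefore screen both lines and a second wild type by RT-qPCR, using flies aged three weeks or more, a positive control, and a host reference gene. Any positive result will trigger treatment of all lines: three minutes in 3% bleach for embryos, followed by two one-minute distilled water rinses. Cultured commensals will restore the microbiota, since feces from untested flies could restore the virus too. After at least two generations, descendants must test negative before enrollment. They will be flipped apart from other stocks, and aged flies from each cohort will be checked for reinfection.

Medians from at least three independent cohorts will enter an ANOVA with multiple-comparison correction. Only a gap that survives cleaning will be pursued with an independent allele.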